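Molecular dating is meant to put times on the branches of an evolutionary tree. If a preliminary regression misplaces the root and that root is then held fixed, branch durations are forced out of step with their mutations, even under the correct clock model.

Dye calibration is meant to turn fluorescence into cell voltage. Assuming too much sodium and chloride permeability narrows the calculated voltage steps, so the fitted sensitivity comes out high. Both methods transfer the error in a premise to a result.

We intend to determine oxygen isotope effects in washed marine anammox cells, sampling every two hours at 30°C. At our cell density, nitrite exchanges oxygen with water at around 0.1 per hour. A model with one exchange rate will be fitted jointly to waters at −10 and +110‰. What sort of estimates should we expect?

Our premise, corresponding to the root or the permeabilities, is the exchange equation. The isotope effects probably compensate for its omissions, especially in enriched water. Expect convincing curves, but values that may be a compromise between disagreeing waters. Though the pattern is uncertain, heavy water may raise the fitted reduction effect and lower both the fitted oxidation effect and the combined nitrate term, each by several per mil.

Rapid exchange can thus make fitted effects depend on the label. No proven correction exists, so measure the dependence.

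1. Run unlabelled, +25, +55 and +110‰ waters in triplicate, sharing each biomass batch among them.
2. Fit bottles separately and plot every parameter, including the combined term, against water δ¹⁸O.
3. Pool only if there is no trend. Otherwise report the range, without assuming that unlabelled estimates are unbiased.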